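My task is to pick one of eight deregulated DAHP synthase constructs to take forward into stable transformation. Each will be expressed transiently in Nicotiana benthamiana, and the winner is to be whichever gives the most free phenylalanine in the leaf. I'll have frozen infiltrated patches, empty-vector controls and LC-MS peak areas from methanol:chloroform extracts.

Most people would partition with water and rank the peaks. But these leaves accumulate arogenate, and about half would become phenylalanine, so I might crown the best precursor producer. The inflation reaches sixfold in Arabidopsis, but I don't know its size here. I'll work cold, partition with 1% 2-amino-2-methyl-1-propanol at pH 10, freeze-dry and resuspend in 80% methanol with 1 mM NaOH, leaving 1–5% conversion. Because arogenate also gives phenylalanine ions, I'll resolve them and assign by retention time. Split extracts prepared both ways will show the bias, and I'll rank on the alkaline values.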